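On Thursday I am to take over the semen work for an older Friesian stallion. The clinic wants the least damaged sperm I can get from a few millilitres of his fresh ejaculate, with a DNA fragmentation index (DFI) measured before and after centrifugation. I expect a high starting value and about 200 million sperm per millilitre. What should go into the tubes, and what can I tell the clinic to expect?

My first thought is a 40% iodixanol cushion, but that would hand me back almost the same DFI, since his dead and fragmented sperm would float there with the rest. I need them in 30%, where most damaged cells go down and most good cells go up.

So I will extend 2 ml of gel-free semen with 2 ml of warm extender and stir in 4 ml of 60% stock. That supplies four 15 ml tubes. Each gets 2 ml of 40% at the bottom, 2 ml of my mixture next and 2 ml of 20% last. They need 20 minutes at 1,000 × g at room temperature. Afterwards I will clear the surface band and lift out the 20%/30% interface, keeping my pipette away from the lower band.

Ordinarily I would get slightly more than half back, but heavily fragmented semen gives nearer a fifth. Starting from 400 million, I will tell the clinic to plan on roughly 80 million sperm with a DFI near 5%, without promising more pregnancies.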